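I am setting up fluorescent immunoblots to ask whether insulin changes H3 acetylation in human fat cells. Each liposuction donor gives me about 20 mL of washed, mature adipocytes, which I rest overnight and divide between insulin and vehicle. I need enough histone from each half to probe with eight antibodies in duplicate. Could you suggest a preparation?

Put the whole cells straight into acid, because isolating their nuclei first can cost half your histone or more. Drain each portion, add 0.33 M sulfuric acid, and immediately give five Dounce strokes. Spin at 250 × g for 10 minutes and discard only the oil. Remix pellet and liquid, rotate for two hours at 4°C, then clear at 100,000 × g for an hour, still cold. Precipitate the supernatant with 25% trichloroacetic acid. The best acid volume is unsettled, so start with one packed-cell volume and blot equal cell equivalents of extract and whole cells.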